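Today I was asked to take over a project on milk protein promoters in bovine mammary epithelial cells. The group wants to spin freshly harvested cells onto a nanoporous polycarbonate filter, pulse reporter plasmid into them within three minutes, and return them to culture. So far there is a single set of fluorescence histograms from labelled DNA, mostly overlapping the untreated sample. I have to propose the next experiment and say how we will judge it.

Each bright event in these histograms comes from a cell that sat over a pore closely enough for the field to open its membrane and drive DNA inward. A loosely resting cell probably lets current leak around it and stays dim. The spin supplies proximity, but I cannot assume that it supplies adhesion.

That makes the filter's surface my first variable, ahead of stronger pulses. In INS-1 cells, uncoated polycarbonate performs badly at short delays, PVP and apparently fibronectin do too, and alumina is far better. Whether bovine cells agree is something I have to test.

My proposal is to grow about 12 nm of alumina on some filters by atomic layer deposition at 90 °C. These and our current filters will get one minute at 200g, the same three-minute timing and matching pulses. Immediate DNA fluorescence will rank them, and I will examine poor performers for clumps.

To judge usefulness, I will replate equal numbers and measure reporter signal and absolute counts after 48 hours, including unpulsed cells and cells pulsed without DNA.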